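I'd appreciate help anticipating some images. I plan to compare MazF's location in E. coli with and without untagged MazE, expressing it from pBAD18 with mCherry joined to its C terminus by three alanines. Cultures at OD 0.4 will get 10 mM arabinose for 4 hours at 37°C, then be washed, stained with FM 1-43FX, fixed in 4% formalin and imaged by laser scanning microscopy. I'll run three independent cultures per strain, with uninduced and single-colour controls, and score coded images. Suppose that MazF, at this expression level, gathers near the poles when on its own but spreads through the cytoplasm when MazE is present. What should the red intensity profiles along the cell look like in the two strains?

A cell making MazF alone soon begins cutting its own mRNAs at ACA sequences, including the fusion transcript. Translation and growth slow, so these cells may be dimmer and differently sized. However, existing fusion protein persists, and four hours allows ample mCherry maturation. A cell that also makes MazE neutralises the toxin and keeps growing. This mainly affects brightness, which normalisation handles.

At washing, the cell loses arabinose and nutrients. MazE is more labile than MazF, so its depletion could free the fusion to move poleward. Erasing the contrast would require most of the MazE to disappear before fixation. Its turnover takes tens of minutes, and binding to MazF protects it, so a prompt wash and brief stain should change little. Formalin then crosslinks the proteins approximately where they lie, and mCherry generally remains fluorescent.

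Throughout, each MazF carries a tag that could promote clustering. However, mCherry is essentially monomeric, and its weak self-association is unlikely to pull most of a soluble MazE–MazF complex into foci.

The profiles should therefore reflect the supposed distributions. MazF alone should give red peaks near one or both ends, just inside the FM 1-43FX outline, with a lower signal at midcell. With MazE, the profile should be a broad plateau that falls away at the rounded tips. After normalising for cell length and total intensity, the pole-to-midcell ratio should be clearly above one for MazF alone and near or slightly below one with MazE.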